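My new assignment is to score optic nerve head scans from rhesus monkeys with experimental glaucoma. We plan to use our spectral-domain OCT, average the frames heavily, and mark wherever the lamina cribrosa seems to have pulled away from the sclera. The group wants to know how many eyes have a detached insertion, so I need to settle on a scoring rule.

In human glaucoma, 1 µm swept-source OCT can show a false gap beside the lamina that survives averaging but disappears on polarization-independent imaging. Whether our monkeys and scanner share this problem is unsettled, so I'll start with the same check.

Using two orthogonal detection channels with balanced reference powers, I'll locate each gap in |E1 + E2|² and see whether it fills in on |E1|² + |E2|². I'll score detachment only where it stays open without a vessel shadow. Anything I can't test goes down as suspected, with birefringence artifact not excluded.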